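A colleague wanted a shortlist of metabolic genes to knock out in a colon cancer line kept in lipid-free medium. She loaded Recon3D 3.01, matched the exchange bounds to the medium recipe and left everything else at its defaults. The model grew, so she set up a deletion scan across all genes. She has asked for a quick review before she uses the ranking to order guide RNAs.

Recon3D 3.01 builds biomass phospholipids from generic acyl groups, Rtotal, Rtotal2 and Rtotal3, which it cannot synthesise. Her model grows because a default triglyceride sink supplies them, so fatty acid synthesis genes may look dispensable. Closing that sink alone stops growth.

Before scanning, she should close sinks and demands and add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, plus Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. The equal shares are assumed. She should then confirm that every donor is producible, growth returns, and no ATP or carbon appears without uptake.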